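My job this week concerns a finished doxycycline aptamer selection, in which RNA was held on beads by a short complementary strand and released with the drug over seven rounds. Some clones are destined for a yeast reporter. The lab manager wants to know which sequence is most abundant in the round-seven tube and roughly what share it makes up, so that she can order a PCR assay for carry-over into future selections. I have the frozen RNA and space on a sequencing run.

I'll sequence the round-seven pool and count the reads, with no further selection.

The mention of doxycycline and yeast did make me pause. Capture-SELEX supplies plenty of switching clones, but in at least one such library it leaves a strong regulator too rare to find, probably because that RNA pairs poorly with the capture strand. If I were after maximum regulation, I would check whether our beads retain an aptamer with a folded docking sequence, and consider a column selection if they didn't. But the manager is asking what dominates this particular tube. Anything that failed to enrich is properly counted as rare or absent, however well it might regulate a gene.

Here is the work.

1. I'll thaw and mix the pool, then take two aliquots for separate preparations, so that I can see how much handling changes the answer.
2. I'll reverse transcribe each with the usual constant-region primer and include a water control to reveal contaminated reagents.
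3. I'll add adapters and indexes using as few PCR cycles as give enough product, since extra amplification can distort proportions.
4. I'll sequence across the whole variable region, aiming for about 100,000 reads per aliquot, which is ample for a dominant sequence.
5. I'll discard poor reads, trim the constant ends and count identical inserts. Each sequence's share is its count divided by all retained reads.
6. I'll group close variants into families and report both exact and family shares, because one assay may detect several relatives.
7. I'll compare the two preparations. If the leading sequences are close enough to swap places, I'll report them as joint leaders.

The manager will get the top sequence, its approximate share and its close variants, and we will order the carry-over assay against that family's variable region.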